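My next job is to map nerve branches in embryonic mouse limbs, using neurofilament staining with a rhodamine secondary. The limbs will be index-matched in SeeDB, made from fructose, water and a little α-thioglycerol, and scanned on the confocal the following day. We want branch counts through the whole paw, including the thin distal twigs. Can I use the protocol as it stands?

Rhodamine would give me pause in RIMS, because the iohexol there dims xanthene dyes and could hide thin twigs. That's when testing a lower-iohexol recipe earns its time.

But my medium is fructose, water and thioglycerol. It contains no iodinated contrast agent, so that source of signal loss is absent, and moving to OPTIClear would actually introduce iohexol.

I'll do my normal check on the first limb, making sure the stain reaches the centre and the deepest branches are visible, and carry on with SeeDB.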